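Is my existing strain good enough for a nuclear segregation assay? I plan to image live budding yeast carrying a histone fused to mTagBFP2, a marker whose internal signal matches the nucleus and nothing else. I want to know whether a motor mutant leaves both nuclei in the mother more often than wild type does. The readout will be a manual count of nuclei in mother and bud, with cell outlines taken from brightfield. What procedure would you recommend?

Keep the strain and do the count as planned.

There is a known problem with this tag, but it affects a different question. In live budding yeast, many mTagBFP2 fusions to internal organelle proteins can show a ring at the plasma membrane that is present in one experiment and absent in another. It probably comes from the tag, although blue background is possible. Someone asking whether a protein moves to the surface would need to image the untagged parent while the ring was visible, then confirm the movement with a matched GFP fusion over several days.

You are counting nuclei by eye, and your marker's internal pattern identifies them correctly. Surface signal plays no part in that score. Whichever source a ring had, a thin line around the cell would not be counted as a nucleus, so the ordinary procedure is right.

1. Grow wild type and mutant in parallel, in the same medium and at the same temperature, and harvest them at similar densities.
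2. Mount the live cells in the same way. Collect a brightfield image and a blue z-stack deep enough to include every nucleus, keeping exposure modest and settings constant.
3. Code the file names so that the scorer does not know the genotype.
4. Select large-budded cells from brightfield, using a bud-size rule fixed beforehand.
5. Step through each stack and classify the cell as having one nuclear mass, one mass in each compartment, or two masses in the mother. Decide in advance how to record nuclei stretched through the neck.
6. Divide the number with two masses in the mother by the total number of large-budded cells scored.
7. Repeat with independent cultures and compare the strains using one fraction per culture.

If the mutant's fraction is consistently higher, report a nuclear segregation defect using the marker you already have.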